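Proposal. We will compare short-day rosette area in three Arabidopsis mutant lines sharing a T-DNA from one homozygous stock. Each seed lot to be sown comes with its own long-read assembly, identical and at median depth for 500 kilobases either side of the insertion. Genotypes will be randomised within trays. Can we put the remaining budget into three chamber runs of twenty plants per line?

Review. Tray effects are the first thing a reader will query, and randomisation within trays answers that.

I also considered whether the lines are merely presumed alike through kinship. Separate descendants of a stock can carry different rearrangements beside one insertion, probably because the stock was mixed, and this can inflate an apparent knockout effect. For that to go unnoticed, however, some line's flanks must be unexamined.

Here each line has its own evidence, from the very seed being sown. The assemblies agree, and the even depth excludes a flanking duplication too long for the reads to span. Spend the budget on the three runs, and analyse area by genotype with run and tray as blocks.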